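A dose of biotin frees a fluorescent protein from its tether, and its arrival at the Golgi times export. In long-starved cells it can lag while other assays show normal transport, possibly because untethering is slow. Other cargoes on that tether would share any such delay.

Likewise, antibody-based maps of where proteins bind DNA can overlook sites near gene starts, possibly because other machinery is in the way. A second map made on that principle tends to overlook them too. Agreement is cheap when tests can fail together.

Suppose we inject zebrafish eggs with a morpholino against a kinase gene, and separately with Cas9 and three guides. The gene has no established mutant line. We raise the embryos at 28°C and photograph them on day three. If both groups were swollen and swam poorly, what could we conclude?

We could say only that both treatments make embryos ill. The shared element is now the endpoint, which many injuries can produce. In flies, RNAi and somatic CRISPR can agree on immobility that germline nulls lack, probably through unrelated artifacts. For these fish that is a suspicion, but it could earn the kinase an undeserved developmental role.

Before claiming a requirement, breed two independent null alleles and score the same traits under the same conditions. Matching defects, ideally rescued, would support the claim. If the mutants look normal, inject each reagent into nulls and wild types. Genetic compensation should leave the nulls protected. If they still swell with no functional target present, attribute that reagent's effect to an artifact.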